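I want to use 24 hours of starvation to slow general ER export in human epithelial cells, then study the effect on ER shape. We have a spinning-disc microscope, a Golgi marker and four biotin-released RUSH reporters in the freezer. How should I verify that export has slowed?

**Best answer:** Those reporters all have one trigger and one readout, lateness. When different faults produce the same symptom, matching results prove little. In flies, RNA interference and somatic CRISPR can both cause sickness although inherited null mutants are healthy, possibly because separate artefacts look alike.

Here, sluggish unhooking would look just like sluggish transport in all four reporters. You might then attribute ER changes to a slowdown that has already ended.

Starvation may affect release, though that is unproven, and other assays can read normal at 24 hours while RUSH stays delayed. Pair one RUSH reporter with an FKBP-aggregated cargo, freed by 50 µM SLF ligand, and with trigger-free endogenous SNAP-tagged ERGIC-53. Include a 2-hour starvation to check that each detects slowing, and use your 24-hour condition only if all three are slow.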